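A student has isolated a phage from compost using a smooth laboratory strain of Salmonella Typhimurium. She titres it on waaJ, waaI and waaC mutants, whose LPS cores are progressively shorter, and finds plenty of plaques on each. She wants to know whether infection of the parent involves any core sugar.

Plaques appear whenever at least one entry route works. O-antigen hangs from the core, so truncation removes both and may expose a protein receptor. Every truncation can therefore plaque even if the parent strictly requires a core sugar.

It follows that she must alter the core while retaining O-antigen. She should delete waaB, removing the branch galactose, and confirm a normal ladder by silver staining. Resistance reversed by complementation establishes that sugar's necessity, while sensitivity clears only that sugar. Because weak binding can still yield plaques, she should also measure adsorption on every strain.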